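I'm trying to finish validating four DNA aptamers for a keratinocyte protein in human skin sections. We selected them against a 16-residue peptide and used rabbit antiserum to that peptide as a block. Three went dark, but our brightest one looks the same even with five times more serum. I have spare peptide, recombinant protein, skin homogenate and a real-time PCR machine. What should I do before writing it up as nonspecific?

Call it unresolved for now. Your peptide is long enough for two epitopes, and if the rabbit's antibodies recognise only one, extra serum will never cover the other. We know this can happen, though not how commonly.

Your most informative experiment asks whether aptamer and antibody can share the peptide. Coat protein A beads with that same antiserum and wash. Incubate half with 3 µM peptide and half with buffer for an hour, then wash three times. Offer each half 1 µM aptamer for another hour, running a blocked aptamer in parallel. After three more washes, elute with 0.15 M NaOH, neutralise with equimolar HCl and quantify replicates against PCR standards. Divide recovery with peptide by recovery without. Enrichment of only your bright aptamer points to a separate epitope.

Then return to skin. Premix 250 nM aptamer with 12.5 µM recombinant protein and leave both on during staining. Look for dimming that an unrelated aptamer does not show. Finally, blot an aptamer pull-down from your homogenate for the target.

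If everything agrees, keep the aptamer, although additional targets remain possible. If the tests fail with sound controls, off-target binding becomes likelier.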